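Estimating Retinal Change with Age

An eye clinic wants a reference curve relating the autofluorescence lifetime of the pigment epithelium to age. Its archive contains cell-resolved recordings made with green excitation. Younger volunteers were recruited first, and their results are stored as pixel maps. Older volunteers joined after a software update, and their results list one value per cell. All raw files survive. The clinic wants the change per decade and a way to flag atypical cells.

Such recordings are built by timing photons after each laser pulse. Safe exposures leave few per pixel, so software combines histograms, either across a small kernel or across an entire cell, before fitting. In dim retinal data, whole-cell fits tend to return longer mean lifetimes, possibly because they capture a slow tail that kernels barely sample. Aging also lengthens lifetimes, so mixing these outputs could exaggerate the clinic's slope.

Rebuild the curve from raw files. Segment complete cells, remove one-pixel borders, and sum each interior into a histogram h(t). Fit a biexponential by maximum likelihood, requiring 300 photons, and take τm = a₁τ₁ + a₂τ₂ with amplitudes summing to one. Regress each participant's average on age.

Evidence for the offset is limited and differs between laboratories, and its size can change with brightness and estimator. Determine it locally by applying both analyses to the same young and old eyes.

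Flag cells by their phasor position, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is the laser's angular repetition frequency. Separate fit components reproduce too poorly for this purpose, even in pooled decays.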